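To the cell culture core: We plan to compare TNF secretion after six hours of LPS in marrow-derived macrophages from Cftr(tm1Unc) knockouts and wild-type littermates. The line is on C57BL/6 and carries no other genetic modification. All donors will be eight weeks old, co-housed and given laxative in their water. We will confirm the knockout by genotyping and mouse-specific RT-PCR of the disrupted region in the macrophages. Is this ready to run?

Your comparison rests on one group being a true zero, so we looked for any remaining source of CFTR. Something presumed silent can supply enough activity to make a needed protein seem unnecessary. That is the risk in the gut-corrected version of this strain, whose supposedly intestinal human CFTR transgene is also expressed in macrophages, unseen by mouse-specific primers.

For that to happen, however, there must be a transgene. Your animals carry only the disrupted allele and rely on laxative to prevent obstruction, so there is no human transcript to miss. Please send the marrow, and we will run the assays as written.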